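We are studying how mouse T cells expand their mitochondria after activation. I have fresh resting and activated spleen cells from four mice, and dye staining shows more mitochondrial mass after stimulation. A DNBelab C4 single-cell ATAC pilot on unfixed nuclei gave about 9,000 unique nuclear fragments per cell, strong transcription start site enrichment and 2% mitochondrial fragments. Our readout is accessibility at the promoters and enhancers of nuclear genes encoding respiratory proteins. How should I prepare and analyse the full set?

Keep isolating unfixed nuclei exactly as you did for the pilot. Preparation needs rethinking on C4 when you want mitochondrial DNA and chromatin from the same cell. That requires fixed whole cells, and cold methanol then recovers far more mitochondrial DNA than formaldehyde, possibly because it leaves no crosslinks to impede the polymerase. Your targets all lie in the nuclear genome, and nothing in your sample is crosslinked. The low mitochondrial share simply reflects clean nuclei.

1. Process resting and activated cells from each mouse together, so that preparation day is not confused with activation.
2. Check viability and remove dead cells if necessary, because their DNA adds background.
3. Lyse on ice with your pilot's buffer and timing, then wash. Inspect both conditions under the microscope, since activated cells may lyse differently.
4. Count intact nuclei with DAPI, then tagment and load according to the C4 kit instructions. Keep each mouse and condition identifiable.
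5. Sequence all samples to about the pilot's depth per cell, which already gives enough fragments for this comparison.
6. Align the reads and remove duplicates and mitochondrial fragments. Filter cells on unique fragment count and transcription start site enrichment, and exclude likely doublets.
7. Cluster the cells, annotate T cell subsets and call a common set of peaks.
8. Sum counts by mouse, condition and subset. Test activation with mouse as a blocking factor, because the animals are your replicates, and control the false discovery rate.
9. Report effect sizes at your respiratory gene promoters and candidate enhancers, treating enhancer assignments based on distance as provisional.

Continue to use staining to assess mitochondrial mass. The mitochondrial reads left in a nuclei preparation depend heavily on lysis and washing, so they cannot measure it reliably.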